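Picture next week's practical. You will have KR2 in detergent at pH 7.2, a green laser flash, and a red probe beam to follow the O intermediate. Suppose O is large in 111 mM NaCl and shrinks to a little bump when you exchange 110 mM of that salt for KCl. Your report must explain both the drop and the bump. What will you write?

The drop is easy: the large signal depends on sodium, and the swap is a fair way to show it. Now, many of you will put the bump down to that last millimolar of sodium. But in this system, 1 mM NaCl alone gives hardly any visible O. Add 110 mM KCl and a small signal emerges, probably because potassium serves as a weak substrate.

Not every lab gets the same result, so you will test your own sample. Make two cuvettes with 1 mM NaCl in 50 mM Tris-HCl at pH 7.2, and put 110 mM KCl in only one. Use equal protein and equal flashes. Subtract one trace from the other, and you have the portion of the bump that depends on KCl.

And if the potassium-free trace is flat, have you discovered proton pumping? No. Absence of O names no ion. For that you need a transport measurement, such as voltage clamp. So bring me three traces: high sodium, low sodium with KCl, and low sodium alone.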